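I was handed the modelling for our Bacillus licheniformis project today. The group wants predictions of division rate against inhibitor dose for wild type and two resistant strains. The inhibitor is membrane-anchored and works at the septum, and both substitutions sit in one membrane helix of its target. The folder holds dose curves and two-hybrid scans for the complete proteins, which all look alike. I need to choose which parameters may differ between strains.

Ordinarily I would fix binding because the colours match, then let target activity vary. But full-length colour can stay the same when recruitment has collapsed, and my fit would then turn missing inhibitor into extra activity. Every prediction would inherit that mistake.

So I need images first. I will ask for native-locus mutants carrying fluorescent inhibitor and a separate ring marker, then calculate occupied rings over total rings against wild type. I also need a blot, since cleaved or scarce fusion would fool me.

Next I want the two-hybrid repeated with just the piece that localizes, beside the whole inhibitor. That piece need not inhibit, but it must be stable and find the septum alone, and there may be no such piece. Co-immunoprecipitation from our strains should confirm any drop.

If rings are empty, segment binding is weaker and cells are normally long without inhibitor, I will vary recruitment. If rings stay occupied or cells are short, I will explore activity or tolerance. None of these assays gives me an affinity, so that value stays uncertain.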